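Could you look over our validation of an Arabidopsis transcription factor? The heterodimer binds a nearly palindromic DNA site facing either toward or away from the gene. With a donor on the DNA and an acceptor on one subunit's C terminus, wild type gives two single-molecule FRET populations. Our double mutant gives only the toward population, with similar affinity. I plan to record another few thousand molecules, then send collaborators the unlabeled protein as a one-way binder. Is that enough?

More molecules would only describe the labeled complex more precisely. Your collaborators need to know what happens without dyes.

A dye can destabilize one orientation, even from a terminus. Together with a weak mutation, it can erase a peak for an orientation that would otherwise be common, or even dominant. Two wild-type peaks show only that both orientations survive labeling, and the toward orientation can maintain the affinity. I would proceed as follows, giving priority to step 5.

1. Model both dyes in both orientations. Look for attachment sites clear of both interfaces and the substitutions.
2. Establish a readout that needs no dye. Pulling is suitable if your orientations differ mechanically, which you must first verify. Tether protein and DNA at defined sites, and keep only traces showing a known marker unfolding on each partner.
3. Classify whole traces, since a strong complex can break at low force after a stabilizing domain unfolds. Check that fractions hold across pulling speeds and that mutations against opposite orientations shift them oppositely.
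4. Compare wild-type fractions from pulling and FRET. A depleted away peak in FRET warns that mutations against it will look too effective.
5. Measure labeled and unlabeled mutant complexes in that same pulling assay, ideally beside both forms of wild type. Wild type alone cannot supply a correction, because dye and mutation effects need not be additive.
6. Turn each away fraction f into odds, f/(1−f). Divide labeled by unlabeled odds for the dye bias. Divide unlabeled mutant by unlabeled wild-type odds for the mutation's effect.
7. Give your collaborators the unlabeled mutant's fraction. Repeating FRET with a relocated dye adds a further check.

Brief contacts may report association rates, so vary contact time if their reactions will reach equilibrium. For now, describe the away fraction as unresolved, between near zero and nearly the wild-type value.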